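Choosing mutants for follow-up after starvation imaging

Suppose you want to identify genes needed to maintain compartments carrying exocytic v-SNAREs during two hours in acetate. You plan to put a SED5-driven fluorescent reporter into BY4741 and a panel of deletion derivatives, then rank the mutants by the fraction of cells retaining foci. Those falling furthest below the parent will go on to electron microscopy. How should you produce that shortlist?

Most people would start with GFP-Snc1, the familiar recycling reporter. At this low expression, however, it quickly becomes diffuse in nearly all starved parental cells. The control would score close to zero, leaving no room to detect a loss in a mutant. GFP-Snc2 stays bright on a few enlarged puncta under the same conditions, for reasons that are unknown, and gives you a usable baseline.

1. Fuse one GFP to the N-terminus of Snc2, at its own locus under the SED5 promoter, in every strain. The whole ranking depends on this choice.
2. Add an integral trans-Golgi marker so that you can identify the foci. C-terminally tagged Drs2 and N-terminally tagged Tlg2 both work. They have not been shown to outperform peripheral markers, but validate one such as Sec7 in starved cells before substituting it.
3. Confirm overlap in the starved parent. Begin with GFP-Snc2 and Drs2-3xmCherry, because the alternative pairing, GFP-Tlg2 with mCherry-Snc2, has a dim Snc2 signal.
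4. Photograph growing cultures to catch defects that precede starvation. The parent should have about five trans-Golgi puncta per cell, with Snc2 chiefly on internal structures and large-bud necks.
5. Move cells into 2% potassium acetate and image within the first 45 minutes and the last 30. Match the timing across strains, because the parent's roughly two enlarged Drs2 foci per cell decline with time. About one parental cell in ten will have none, so occasional empty cells do not make a hit.
6. Count cells with foci in each channel before calculating overlap, since an overlap score alone cannot tell you which label has dispersed. Where Tlg2 is used, expect its correlation with Snc2 in the parent to change from weak to strong on starvation.

Interpret the ranking as applying to Snc2 alone. Shortlist the mutants that fall clearly below the parent in GFP-Snc2 foci, and send those that also lose Drs2 foci for electron microscopy first.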